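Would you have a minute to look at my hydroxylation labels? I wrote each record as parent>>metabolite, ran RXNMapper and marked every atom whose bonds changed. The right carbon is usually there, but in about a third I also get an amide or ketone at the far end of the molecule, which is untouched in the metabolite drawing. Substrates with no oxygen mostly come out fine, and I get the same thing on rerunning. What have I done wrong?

My best bet is that your reactions are missing the oxygen source. With only parent>>metabolite, the product has an oxygen that the reactant can't supply, so RXNMapper may assign an existing carbonyl oxygen to the new hydroxyl. Your script then sees bonds changing at that distant carbonyl. This fits the oxygen-free substrates being fine, and the mapper is deterministic, so rerunning won't help.

To confirm it, draw five bad cases with map numbers showing, and see whether the new hydroxyl carries the number of the parent's carbonyl oxygen. Then I would do the following:

1. Switch to maximum common substructure alignment in RDKit, which matches the intact parent and leaves the new oxygen unmatched. LocalMapper also tends to handle unbalanced metabolic records better than RXNMapper. If you need to keep RXNMapper, try adding an oxygen source to the reactants, one per oxygen gained. Water is fine as bookkeeping, even though the real donor is molecular oxygen. Whichever you choose, try about 20 bad records and a few good ones before remapping everything.
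2. Label only atoms belonging to the parent, and count a new bond to the added oxygen as a change. A simple carbon hydroxylation should give exactly one carbon, which loses a hydrogen and gains an oxygen.
3. Flag anything that breaks that rule, since a mapper can still swap oxygens in a balanced reaction. This is a more useful filter than its confidence score alone.

If the carbonyl is mapped correctly in your drawings, look at the comparison instead. Match bonds by map number, since atom indices differ between the two sides, and standardise both structures to the same tautomer and charge state.

For any stubborn cases, or the whole set if it contains only single hydroxylations, you can skip the mapper. In RDKit, remove each hydroxyl from the metabolite in turn, restore the hydrogen, and compare canonical SMILES with the parent, ignoring stereochemistry. The removal that regenerates the parent identifies the site, and a substructure match transfers it to the parent's numbering. Record symmetry-equivalent carbons as the same site, and avoid simply deleting all labels near carbonyls, because hydroxylation next to one can be real.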